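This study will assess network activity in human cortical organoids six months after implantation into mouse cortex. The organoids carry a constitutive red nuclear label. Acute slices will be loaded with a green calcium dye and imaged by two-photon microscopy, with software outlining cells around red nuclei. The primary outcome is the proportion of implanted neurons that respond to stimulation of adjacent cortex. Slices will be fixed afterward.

A response rate taken straight from the red outlines could understate how much of the implant is responsive. Differentiating neurons can silence their label, and the software would then discard potentially mature cells as host tissue. Evidence for this bias is limited, so we will measure it here.

The key step is to outline all dye-loaded cells with red concealed. We will align the movies to sections stained for human nuclear antigen, NeuN and DCX, and define human neurons from those stains alone. Only then will we consult the live red images.

For each animal, we will obtain f, the share of human neurons detectably red, and the response proportions v in red neurons and u in the rest. The outcome will be fv + (1 − f)u. We will also test whether red detection falls with maturity.

Where alignment fails, f will come from sections calibrated to live brightness. We will then set u to 0 and 1 to give limits, and attribute v to labeled neurons only. Label loss alone will not count as evidence of maturity.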